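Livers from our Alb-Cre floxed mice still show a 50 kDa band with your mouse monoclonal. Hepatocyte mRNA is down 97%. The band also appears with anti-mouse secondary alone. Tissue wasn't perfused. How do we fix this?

That band is almost certainly endogenous mouse IgG heavy chain, which runs at 50 kDa and is abundant in unperfused liver. Your anti-mouse secondary detects it directly, so it is no evidence against the knockout, and the 97% drop in mRNA suggests deletion worked well.

The quickest fix is to rerun your existing lysates on a fresh membrane with a light-chain-specific anti-mouse secondary, starting around 1:10,000. This moves the IgG signal to 25 kDa. Match it to your monoclonal's light chain, which is usually kappa. Include Cre-negative liver and a secondary-only strip. You should see a band in controls, little or none in knockouts, and nothing at 50 kDa with secondary alone.

If background persists, these are good alternatives:

- Use a secondary that prefers native IgG, such as TrueBlot, with fully reduced and boiled samples.
- Conjugate HRP directly to the monoclonal, provided it is free of BSA, or switch to a rabbit primary with a cross-adsorbed secondary.
- Preclear the lysate with protein G beads for an hour at 4°C.

For future harvests, perfuse with 10 to 20 mL of cold PBS until the liver blanches. A faint band that remains and depends on the primary may come from Kupffer, endothelial or stellate cells, which Alb-Cre spares. Blotting isolated hepatocytes would settle that.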